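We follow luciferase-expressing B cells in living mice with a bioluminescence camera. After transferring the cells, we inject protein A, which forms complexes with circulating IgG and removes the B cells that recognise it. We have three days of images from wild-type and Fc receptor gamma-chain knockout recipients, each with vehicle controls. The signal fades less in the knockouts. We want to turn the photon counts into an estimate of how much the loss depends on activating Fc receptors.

Start from what dims the signal. Let R be a mouse's 72-hour light output divided by its baseline. Cell loss is L = 1 − R(treated)/mean R(vehicle).

Complexes must form before anything can act on them. As a rough model, write L = Q × E, where Q describes the complexes and E the host's response to them. Dividing knockout by wild-type gives:

L(KO)/L(WT) = [Q(KO)/Q(WT)] × [E(KO)/E(WT)].

You want the last ratio, but Q depends on each mouse's IgG, which lifelong gene loss can alter. Q could account for the entire difference. Equal total IgG does not make it cancel, because subclasses range from ineffective to fully effective.

So bring the Q terms together experimentally. Give both genotypes, vehicle controls included, 1 mg of polyclonal human IgG from one batch intraperitoneally, 24 hours before transfer. Check that IgG alone leaves the signal intact, then recalculate the genotype gap with a confidence interval.

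A surviving gap makes a receptor contribution more plausible. A closed gap means the receptors are not required under these conditions, although extra IgG could hide a modest role.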